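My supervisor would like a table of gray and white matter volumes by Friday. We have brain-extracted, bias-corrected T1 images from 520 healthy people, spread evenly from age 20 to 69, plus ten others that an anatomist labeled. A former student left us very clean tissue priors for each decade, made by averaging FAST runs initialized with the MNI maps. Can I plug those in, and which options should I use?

A table made that way could understate gray matter and overstate white. Simply starting FAST from MNI maps can tilt every segmentation in that direction. Averaging smooths away individual noise while leaving common error behind, so sorting by decade has only partly helped.

Rebuild the priors from native-space FAST runs that use no priors. This is the change that matters most. Within each decade, normalize gray matter intensity, rigidly align the images to MNI and average them. Refine that template nonlinearly, from coarse to fine, until the root mean square change plateaus. Apply the final warps to the fresh partial volume maps and average each tissue.

Now resegment everybody using their own decade's maps (`-A`), the registration to their scan (`-a`) and `-P`. Without that last flag, age matching may buy you little.

Keep the anatomist's scans out of the templates. This advice rests on modest evidence, mostly from younger adults, so score the old, new and prior-free approaches on those scans for each tissue. Use Dice, 2|A∩B|/(|A|+|B|), where A is the automatic mask and B the manual one.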